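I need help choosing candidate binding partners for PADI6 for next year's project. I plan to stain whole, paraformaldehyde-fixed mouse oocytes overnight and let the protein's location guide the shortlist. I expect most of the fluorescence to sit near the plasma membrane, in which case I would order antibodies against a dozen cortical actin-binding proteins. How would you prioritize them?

Settle the location before ranking anything. Overnight staining makes PADI6 look falsely cortical in this preparation, so you could spend a year pursuing an artifact. Fix fresh oocytes and give them an hour of primary antibody at room temperature that same day, since even overnight storage can create a ring. Experience differs across labs, so run an overnight portion from the same fixation and image both alike. Expect the short stain to fill the cytoplasm. Build your shortlist from that pattern, and order the cortical panel only if sections confirm enrichment there.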